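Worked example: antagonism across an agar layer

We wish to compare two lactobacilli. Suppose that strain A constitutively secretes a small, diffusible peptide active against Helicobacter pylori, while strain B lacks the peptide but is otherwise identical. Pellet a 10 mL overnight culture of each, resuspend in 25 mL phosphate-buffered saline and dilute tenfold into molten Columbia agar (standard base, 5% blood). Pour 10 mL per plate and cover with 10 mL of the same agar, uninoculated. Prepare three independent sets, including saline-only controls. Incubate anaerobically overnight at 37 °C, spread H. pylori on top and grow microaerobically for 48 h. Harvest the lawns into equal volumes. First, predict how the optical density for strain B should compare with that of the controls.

Strain B lacks the peptide, so any inhibition would have to come from its ordinary metabolism. In familiar overlay assays, even lactobacilli without bacteriocins inhibit their neighbours by producing lactic acid, which readily crosses an agar layer. That behaviour, however, depends on a sugar-rich medium such as MRS, which contains about 110 mM glucose.

Standard Columbia base has no added glucose. It contains peptones and about 0.1% starch, which many lactobacilli cannot use. Blood at 5% supplies roughly 0.2 to 0.3 mM glucose, enough for only about 0.5 mM lactic acid. Even allowing for carbohydrate in the peptones, acid production should reach a few millimolar at most, against the buffering of peptones and blood. Strong inhibition would probably require roughly ten millimolar or more, with an appreciable fall in pH. Carried-over acid is also negligible, since the cells are pelleted and the residual liquid is diluted more than a thousandfold.

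Hydrogen peroxide is another possible inhibitor. Little can form during the anaerobic incubation, and any produced under microaerobic conditions must cross agar containing blood catalase before reaching H. pylori, which is itself strongly catalase-positive.

Nutrient competition also deserves consideration. Assuming roughly a billion cells per millilitre overnight, the lower layer starts with about 40 million per millilitre. With so little fermentable sugar, these cells should grow only modestly and are unlikely to exhaust 20 mL of rich medium. They also remain buried, so they should not contribute to the harvested turbidity.

The lawn over strain B should therefore give approximately the same optical density as the saline controls. A clear reduction over strain A, relative to B, could then reasonably be attributed to the peptide.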